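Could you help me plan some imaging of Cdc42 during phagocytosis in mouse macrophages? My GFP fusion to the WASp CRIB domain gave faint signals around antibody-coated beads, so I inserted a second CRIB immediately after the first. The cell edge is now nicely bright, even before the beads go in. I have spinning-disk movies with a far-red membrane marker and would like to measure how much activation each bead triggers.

The edge that glows before you add beads is the detail to pursue. Adjacent WASp CRIBs do this in resting HeLa cells too, so your extra avidity may have spoiled the baseline. Amplified phosphoinositide binding is a plausible but untested explanation, and macrophages need their own check. Don't count on a weaker promoter, because the rim appears even then.

Rebuild the probe in two ways. Move GFP between the CRIBs, and separately fuse one CRIB to dimericTomato. Both arrangements partly relieve resting membrane binding and relocate better than a lone domain. Compare them with your original fusion and free GFP in bead-free cells, and drop any with a pronounced edge.

Next, take dim cells, recruit the ITSN1 catalytic region with rapamycin, and film for five minutes. Subtract background and compute 100 × (1 − after/before) for the cytosol. Even the dimer may lose only about a third. Verify that membrane signal rises relative to cytosol, using your far-red marker to rule out shape changes.

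Phagocytosis also activates Rac, and the WASp dimer can bind overexpressed active Rac1. Run Rac and Rho activator controls, and try an N-WASP CRIB sandwich if that distinction is crucial.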